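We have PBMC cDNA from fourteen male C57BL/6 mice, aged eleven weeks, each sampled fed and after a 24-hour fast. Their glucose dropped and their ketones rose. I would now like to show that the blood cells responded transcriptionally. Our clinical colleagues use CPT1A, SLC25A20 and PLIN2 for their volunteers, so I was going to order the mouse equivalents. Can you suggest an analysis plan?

Switch your panel to Srebf1, Insig1 and Scd1, which should decrease as falling insulin represses the SREBP-1 pathway. Your colleagues' PPARα targets can make a successful mouse fast look unsuccessful: at 24 hours, Cpt1a and Slc25a20 show no clear induction, while Plin2 declines.

Normalize each target Ct by subtracting the mean reference Ct, then compute 2^(−ΔΔCt), taking ΔΔCt as fasted minus fed. Values below one across your cohort confirm the response. Findings differ among laboratories, so test these directions on several pairs before committing the remaining cDNA.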